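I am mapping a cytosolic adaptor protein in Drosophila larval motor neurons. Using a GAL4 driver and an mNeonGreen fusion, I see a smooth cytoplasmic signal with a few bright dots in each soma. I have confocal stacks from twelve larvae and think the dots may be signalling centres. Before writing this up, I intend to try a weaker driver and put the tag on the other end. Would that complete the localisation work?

Reducing expression and switching termini are the customary checks, but both retain the fluorophore, which may itself be making the dots. In C. elegans neuronal cell bodies, unfused mNeonGreen forms largely immobile foci despite being monomeric in vitro. Overexpression makes them prominent, and a single copy still gives weak ones. Monomeric EYFP remains diffuse there. This evidence is narrow and does not establish what happens in flies, so test it in your preparation.

Drive mNeonGreen alone in the same motor neurons, matching expression, rearing temperature and larval stage. Compare dot size and frequency with the fusion in unsaturated stacks.

Next, replace the tag with mEYFP, verifying the A206K substitution, and make an mEYFP-only control. Keep the two fusions at similar, preferably near-native, levels so that a change in dose cannot explain the outcome. mCherry is a poor alternative because it can aggregate too.

Accept the localisation if dots survive the swap, are missing from the matching tag-only control, and agree with antibody staining or a compartment marker. Until then, describe them as possible tag aggregates.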